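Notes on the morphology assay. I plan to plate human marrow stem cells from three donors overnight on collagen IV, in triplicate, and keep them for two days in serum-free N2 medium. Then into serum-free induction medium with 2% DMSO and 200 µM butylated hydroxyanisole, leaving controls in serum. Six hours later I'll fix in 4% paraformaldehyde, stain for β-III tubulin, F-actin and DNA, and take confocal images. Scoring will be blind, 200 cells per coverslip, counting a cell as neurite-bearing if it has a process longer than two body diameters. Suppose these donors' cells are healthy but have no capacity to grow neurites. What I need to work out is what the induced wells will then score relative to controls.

Let's draw a marrow stromal cell as it sits on collagen: flat, roughly 100 µm across, and held out by actin stress fibres anchored at adhesions. We can get a long process from that shape either by growing one outward or by pulling the body inward and leaving a strand behind.

DMSO with butylated hydroxyanisole in serum-free medium promotes the second route. Within hours, actin organisation breaks down and the cytoplasm retracts around the nucleus, while thin strands stay attached at the old adhesions. Is that enough to meet our rule? If the body shrinks to roughly 15 to 20 µm, our threshold falls to 30 to 40 µm, and a strand reaching the old edge is about 50 µm long. The cell passes without growing anything. Meanwhile, our serum controls stay broad and seldom qualify.

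Could β-III tubulin rescue us? Probably not, because marrow stromal cells often express it already, and rounding concentrates the signal. Blind scorers will faithfully count the same misleading shapes.

So we should expect induced wells to score far above controls even with no capacity for neurite growth, plausibly half or more of the cells against a few percent, as a rough estimate. To distinguish growth, we should film the same cells from before induction and count only processes whose tips advance beyond the original outline. A cytochalasin D arm would show what retraction alone scores, and an N2-only arm would separate out serum withdrawal.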